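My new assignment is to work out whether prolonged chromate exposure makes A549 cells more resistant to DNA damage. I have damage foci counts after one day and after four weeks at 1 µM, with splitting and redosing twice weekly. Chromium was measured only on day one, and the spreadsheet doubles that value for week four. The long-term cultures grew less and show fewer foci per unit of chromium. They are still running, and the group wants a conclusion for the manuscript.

Intracellular chromium in continually exposed, passaged A549 cells can settle at around a third of the one-day value. Fresh doses and poor growth don't rule that out. If it happened here, the spreadsheet's denominator is about six times too large, which could create the apparent resistance by itself. That fraction isn't well enough established for me to use as a correction, so I need real measurements.

I'll sample the running cultures in two successive weeks, reproducing the density, medium volume and interval after feeding used for the foci assay. For each digest, I'll divide chromium by cell count times mean cell volume and subtract the untreated level.

Next I need an acute control with an equal burden. Its estimated dose is 1 µM × chronic burden/day-one burden, perhaps 0.35 µM. I'll try 0.1, 0.2, 0.35, 0.5 and 1 µM at the same density, interpolate, and repeat the foci assay with sister wells for chromium. I'll also sample a day after feeding and just before refeeding, in case the harvest misses a peak. Until then, I can't claim resistance.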